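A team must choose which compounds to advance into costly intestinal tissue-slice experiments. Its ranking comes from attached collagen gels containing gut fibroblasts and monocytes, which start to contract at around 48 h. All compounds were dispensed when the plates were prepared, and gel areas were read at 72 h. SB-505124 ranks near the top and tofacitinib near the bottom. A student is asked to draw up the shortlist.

Question 1. Can tofacitinib be dropped?

It cannot be dropped yet. It can appear inactive when given at casting but largely stop contraction when first given at 24 h.

Question 2. What should determine the shortlist?

Retest each compound in separate gels at 0 h or 24 h, keeping the existing medium. Compare 72 h contraction with donor-matched vehicle, and consider compounds effective at either time.

Question 3. Why not move everything to 24 h?

That could miss TGF-β receptor inhibitors, which work early. These windows are only roughly known, so test additional times before discarding important candidates.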